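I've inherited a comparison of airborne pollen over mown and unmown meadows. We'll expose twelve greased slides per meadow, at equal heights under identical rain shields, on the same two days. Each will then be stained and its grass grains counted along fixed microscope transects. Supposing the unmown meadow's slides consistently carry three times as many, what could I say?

Weather is the first objection anyone would make, but simultaneous exposure under matching shields takes care of day-to-day changes. What catches my eye is the grease, which stays with the sample during measurement. An aid to capture can become an obstacle at the next stage. In airborne vertebrate DNA work, paraffin gauze gives fewer taxa than dry cotton extracted with DNeasy Blood & Tissue, and adhesive seals give spurious PCR bands, perhaps because the coatings disturb the chemistry.

For that to trouble me, there would have to be DNA to extract or a reaction to upset. These grains will be counted by eye where they landed. Nothing has to come off the slide or be amplified, and holding the pollen in place is exactly what I need.

I could say that about three times as much grass pollen was deposited in the unmown meadow over those two days. I'll grease, expose and count the slides as planned.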